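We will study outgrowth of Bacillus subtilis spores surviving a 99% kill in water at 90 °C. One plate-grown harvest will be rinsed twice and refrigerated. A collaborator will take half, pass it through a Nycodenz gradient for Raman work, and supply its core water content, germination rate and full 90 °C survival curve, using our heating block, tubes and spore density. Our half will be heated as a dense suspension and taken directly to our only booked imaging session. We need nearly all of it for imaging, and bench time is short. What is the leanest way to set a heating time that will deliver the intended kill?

The collaborator's curve will record colony survival in gradient-purified spores, whereas the heating time must work on a twice-rinsed harvest. Sharing the harvest removes differences in sporulation conditions, and sharing the block, tubes and density takes care of warm-up time. Refrigeration should matter little if both halves are heated at similar ages. That leaves the gradient as the main difference.

Two rinses can leave mother-cell debris, matrix and clumps, much of which purification removes. In a dense suspension, that material may alter killing, and a clump scores as a survivor until its last spore dies. The gradient also selects by buoyant density, so it may discard lighter, wetter spores that tend to die sooner. These effects could pull in opposite directions, with no reason to cancel. For roughly log-linear killing, a 30% longer decimal reduction time leaves about 3% alive, while a 30% shorter one leaves about 0.14%. Neither core water content nor germination rate would supply a correction.

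Checking our own half would cost scarce spores and bench time, and plates spread on imaging day would report too late. However, the collaborator is already set up to measure survival, and could take the material for it before loading the gradient. That uses none of our half.

Unpurified material does complicate the starting count, because remaining vegetative cells and germinated spores form colonies but die almost immediately at 90 °C. Counting them would exaggerate the spore kill, so the reference count needs a mild heat treatment.

Ask the collaborator to run the survival curve on a portion of their half withheld from the gradient, stored like ours and heated under the agreed conditions. Have the starting count made on a sample held at 65 °C for 20 minutes, and use the time giving 1% of that count. Purification shifting the curve is only a risk, but I am fairly confident this plan will land near the intended kill.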